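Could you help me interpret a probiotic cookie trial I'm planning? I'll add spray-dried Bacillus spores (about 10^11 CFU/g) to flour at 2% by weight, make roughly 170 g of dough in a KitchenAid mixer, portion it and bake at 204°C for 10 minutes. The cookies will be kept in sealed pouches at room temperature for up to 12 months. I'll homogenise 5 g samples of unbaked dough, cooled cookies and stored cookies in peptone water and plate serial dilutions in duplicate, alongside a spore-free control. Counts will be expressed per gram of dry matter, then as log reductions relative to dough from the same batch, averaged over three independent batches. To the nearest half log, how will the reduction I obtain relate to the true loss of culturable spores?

Your dough should contain roughly 10^9 CFU/g, so even several logs of killing would leave plenty to count, far above the flour's background. Using dry matter removes the apparent enrichment from water loss, and comparing with dough from the same batch cancels errors in the dose. Recovery could differ somewhat between dough and cookie, but homogenising and diluting disperses both well, and it would take nearly a twofold bias to shift the result by a quarter of a log. Sampling and plating scatter should be roughly 0.1–0.2 log after averaging three batches. To the nearest half log, your measured reduction should match the true loss of culturable spores.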